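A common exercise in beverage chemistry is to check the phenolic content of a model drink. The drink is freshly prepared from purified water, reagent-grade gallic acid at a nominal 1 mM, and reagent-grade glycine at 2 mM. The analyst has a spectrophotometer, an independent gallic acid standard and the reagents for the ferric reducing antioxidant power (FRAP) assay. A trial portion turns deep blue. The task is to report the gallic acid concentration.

Calibrate with gallic acid under exactly the conditions used for the drink, especially the same reaction time and temperature. The colour can keep developing, so unequal timing is the main avoidable error here.

A direct calibration would mislead if the drink also contained a small thiol, such as cysteine or glutathione. Two moles of thiol per mole of phenol can roughly double a FRAP signal, even when the thiol gives little colour alone. Such samples need mercury(II) masking to measure the phenolics, or the copper-based CUPRAC assay for an additive total. The amino acid in this drink is glycine, however, which has no sulfur, and every ingredient is known. The ordinary procedure is appropriate.

1. Prepare fresh reagent from ten volumes of 300 mM acetate buffer at pH 3.6, one volume of 10 mM TPTZ (tripyridyltriazine) in 40 mM hydrochloric acid, and one volume of 20 mM iron(III) chloride.
2. Prepare gallic acid standards at 25, 50, 100, 150 and 200 µM, with water as the blank.
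3. Dilute three portions of the drink tenfold, which should place them near the middle of that range.
4. With all solutions at room temperature, mix 100 µL of each blank, standard or diluted sample with 3.0 mL of reagent. Stagger the additions so that every tube reacts for the same time.
5. Read each tube at 593 nm after six minutes and subtract the blank.
6. Fit a straight line to absorbance against standard concentration, and confirm that the samples lie within the linear range.
7. Calculate the drink's concentration as 10 × (corrected absorbance − intercept)/slope.

Report the mean and spread of the three results, together with the reaction time and temperature. The value can be taken as the gallic acid concentration without further correction.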